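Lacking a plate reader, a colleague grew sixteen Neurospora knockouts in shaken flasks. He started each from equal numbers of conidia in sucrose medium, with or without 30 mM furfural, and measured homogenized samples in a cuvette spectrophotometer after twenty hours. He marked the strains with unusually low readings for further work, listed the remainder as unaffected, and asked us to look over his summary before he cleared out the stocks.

The marked strains are reasonable candidates, but the remainder have not been cleared. A cuvette, like a microwell, reports early submerged growth, and a knockout that seems normal there can be plainly furfural-sensitive on solid medium. His single endpoint also merges a late start with slow growth, and his single dose could hide defects that need stronger stress.

He should spot all sixteen on agar beside wild type, in three independent replicates. Doses of 0, 30 and 60 mM are sensible, subject to calibration on wild type. He should measure radii for several days, since the top dose can stall even wild type for nearly two. After noting the delay, he should fit the subsequent slope and calculate S = (mutant treated/untreated rate) / (wild-type treated/untreated rate). Values below one, beyond wild-type scatter, indicate sensitivity.

The flasks need repeating with a strong dose added, timed samples for lag, and germination counts at four and six hours. A repeatable defect in either format keeps a strain in. Few such mismatches are documented, so his paired results will show how much this matters for his collection.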